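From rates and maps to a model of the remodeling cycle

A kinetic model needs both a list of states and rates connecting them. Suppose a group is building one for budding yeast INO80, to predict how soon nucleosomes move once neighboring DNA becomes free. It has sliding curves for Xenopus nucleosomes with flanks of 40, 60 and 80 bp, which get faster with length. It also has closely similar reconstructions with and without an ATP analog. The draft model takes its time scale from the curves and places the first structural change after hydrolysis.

Both inputs need to be obtained again with histones that match the enzyme. On frog nucleosomes, yeast INO80 can run forty- to fiftyfold slower, and its rearrangement on binding the analog is hidden. The draft would therefore have the wrong time scale and omit a state. Dependence on flank length cannot expose either error, because it appears with both histone sources.

1. Reconstitute nucleosomes with yeast H2A, H2B and H3. This is the decisive step. Xenopus H4 may replace the troublesome yeast protein, with at most a twofold effect on rate.

2. Measure both substrates on the same DNA under saturating, single-turnover conditions, for example 10 nM nucleosomes with 40 nM INO80.

3. Make the rise observable. At 30°C, a long-flanked yeast substrate is nearly finished in seconds. Work at 10°C or reduce ATP from 1 mM to about 80 µM, treating all samples alike. The resulting constants apply to those conditions.

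4. Fit the fraction remodeled to y = p + (y0 − p)exp(−kt). Here y0 is the initial value, p the plateau, t time and k the rate constant.

5. Account for any gap by exchanging H2A–H2B and H3 separately. Their fold effects, around seven apiece, should multiply to approximately the whole difference.

6. Determine structures on the matched substrate with and without ADP/BeFx. Classify the datasets together and recover each particle's condition. Compare nucleotide occupancy, closure of the ATPase lobes, unwrapped DNA and Arp8 module density, preserving sound particles in which the module is invisible.

The model should use the matched rates and allow a structural change upon nucleotide binding. The earlier similarity between maps describes only the frog substrate. Any step in which Arp8 movement drives sliding remains a hypothesis, since movement is inferred from weak density with an analog. Predictions for genomic DNA also need checking on natural sequences.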